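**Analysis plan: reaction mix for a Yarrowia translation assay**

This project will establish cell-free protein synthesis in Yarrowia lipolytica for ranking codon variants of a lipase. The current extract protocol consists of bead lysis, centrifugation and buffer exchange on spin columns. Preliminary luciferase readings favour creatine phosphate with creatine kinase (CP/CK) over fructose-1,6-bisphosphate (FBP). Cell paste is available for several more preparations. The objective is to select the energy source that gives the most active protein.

We will compare the sources in newly made, unfiltered extract before excluding either. Buffer exchange probably strips out small molecules needed for glycolysis, penalising FBP while sparing the self-contained CP/CK system. In Pichia, omitting it can turn an FBP deficit into a roughly twofold lead. That estimate is weakly supported and may not transfer to Yarrowia.

**Primary comparison.** Each preparation will be divided into crude and desalted portions. Both sources will be assayed in each at 20 mM with 35% extract and the same luciferase. After subtracting no-template signals, we will report the FBP to CP/CK yield ratio separately for each portion.

**Supplements.** Cofactor addition will not replace the crude arm, because it appears not to restore FBP performance, and NAD can inhibit crude reactions. All eight combinations with or without 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate will be tested in crude extract in triplicate. Unhelpful additives will be dropped.

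**Decision.** Each source will be optimised separately. Crude extract with FBP will be selected if it equals or exceeds the best CP/CK condition in independent preparations.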